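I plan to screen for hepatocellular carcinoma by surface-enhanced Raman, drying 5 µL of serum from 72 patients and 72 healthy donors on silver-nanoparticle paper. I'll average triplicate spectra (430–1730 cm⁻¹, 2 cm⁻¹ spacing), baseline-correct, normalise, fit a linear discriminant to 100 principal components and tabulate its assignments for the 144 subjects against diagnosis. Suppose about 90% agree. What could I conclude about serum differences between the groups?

You could conclude nothing about serum differences, because about 90% agreement is what meaningless labels would give.

The discriminant is being scored on the same people used to fit it. With 100 components and 144 subjects, chance alone explains about 100/143, or 70%, of the variance in diagnosis, which corresponds to roughly 90–95% correct assignments. Averaging triplicates reduces noise but adds no independent subjects.

Real differences may still exist. To find out, use nested cross-validation, keeping each person's spectra together, fitting PCA within training folds and choosing the component count in the inner loop. Compare held-out accuracy with that from the whole procedure rerun on shuffled labels, then confirm any separation in new subjects.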